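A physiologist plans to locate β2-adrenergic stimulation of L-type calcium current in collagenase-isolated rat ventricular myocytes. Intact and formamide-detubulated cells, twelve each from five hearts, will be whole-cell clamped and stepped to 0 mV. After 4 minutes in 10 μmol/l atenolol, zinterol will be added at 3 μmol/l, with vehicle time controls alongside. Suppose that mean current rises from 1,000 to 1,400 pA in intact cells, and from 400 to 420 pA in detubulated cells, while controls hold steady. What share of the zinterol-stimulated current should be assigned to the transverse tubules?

Let's subtract first. Zinterol adds 400 pA in intact cells and 20 pA when only the surface membrane remains connected, leaving 380 pA attributable to the tubules.

Before accepting that, we should ask whether formamide shock simply disables the signalling. To make an evenly distributed response look like this, it would have to cut the surface increase from 160 pA, which is 40% of 400, to 20 pA, a loss of nearly 90%. That is unlikely, because detubulated myocytes generally retain functional calcium channels and robust responses to broad β-adrenergic stimulation. The 60% loss of basal current also fits the normal concentration of channels in the tubules. Even if damage had halved the surface response, our share would only fall to 90%.

We might also have some tubules still connected, but they would contribute to the remaining 20 pA, so our estimate could be low by at most five percentage points.

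We should therefore assign about 95% of the zinterol-stimulated current, 380 of 400 pA, to the transverse tubules, assuming comparable cell sizes before treatment. Tubular current rises about 63%, from 600 to 980 pA, against 5% at the surface.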